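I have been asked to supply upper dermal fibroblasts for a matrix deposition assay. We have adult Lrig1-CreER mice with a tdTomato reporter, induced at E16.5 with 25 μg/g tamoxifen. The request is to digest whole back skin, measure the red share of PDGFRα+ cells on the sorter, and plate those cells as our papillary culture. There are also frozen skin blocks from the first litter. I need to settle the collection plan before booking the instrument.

What will actually be in my red gate? If recombination was sparse, it will hold mainly cells from arrector pili and dermal papillae. If it was efficient, as it may well be with this dose and reporter, I will get papillary cells along with plenty of dermal sheath, some reticular fibroblasts and the odd Sca1+ cell from the fat. Neither outcome deserves the name "papillary culture", and digestion will erase the positions that would warn me.

So I should cut those blocks first, because the dose cannot tell me the efficiency. For each mouse and compartment, I will divide red PDGFRα+ cells by all PDGFRα+ cells, keeping the sheath apart. Uninduced skin will reveal any leak.

Could CD26 clean up the sort? It would suit neonates, but in adults it also marks most reticular fibroblasts. Dlk1 protein is gone by now, so Sca1 is my marker for lower dermal cells.

The expected spread is based on limited histology, so I will rely on my own reticular counts. Until I have verified their identity, the flasks will say "Lrig1-traced fibroblasts".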